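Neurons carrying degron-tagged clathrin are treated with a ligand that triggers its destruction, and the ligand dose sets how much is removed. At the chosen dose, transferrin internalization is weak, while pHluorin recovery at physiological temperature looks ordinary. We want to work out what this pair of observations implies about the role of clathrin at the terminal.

The usual inference treats failed transferrin uptake as proof of adequate depletion, which assumes both processes need equal amounts of clathrin.

Let c be background-subtracted clathrin staining divided by its untreated value. Uptake behaves roughly as T(c) ≈ c. Retrieval, R(c), stays near normal at c ≈ 1/4 but collapses around c ≈ 1/8, even when warm. Thus dependent retrieval can produce exactly these observations.

To distinguish dependence from independence, titrate the ligand until c ≤ 0.1 and plot T and R against measured c. Results vary among labs, so verify the thresholds this way.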